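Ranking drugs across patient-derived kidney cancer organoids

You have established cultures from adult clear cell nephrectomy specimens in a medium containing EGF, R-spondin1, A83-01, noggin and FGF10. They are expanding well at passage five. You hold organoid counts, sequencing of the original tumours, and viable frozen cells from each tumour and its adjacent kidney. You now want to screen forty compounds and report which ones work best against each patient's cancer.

**Likely problem.** Screening straight away may rank drugs against normal kidney. R-spondin1 and A83-01 encourage normal epithelium, whereas adult renal carcinomas generally grow without them. Vigorous cultures may therefore contain few cancer cells, and normalising to vehicle wells cannot correct that.

**What to do.**

1. Compare each culture with its parent tumour for histology, mutations and copy number. Fading 3p loss or a shrinking VHL mutant allele fraction points to normal overgrowth.
2. Restart affected lines from the frozen tumour cells, keeping EGF and leaving out R-spondin1 and A83-01. This is the most important change. Do not try to select by removing EGF, because most of these tumours need it even though VHL loss induces their own EGFR ligands.
3. Use Advanced DMEM/F12 with B27, 50 ng/mL EGF, 10 mM nicotinamide, 1.25 mM N-acetylcysteine and 10 µM SB202190. These are conventional starting amounts. Noggin and FGF10 can also go. Include 10 µM Y-27632 during cell preparation and the first week.
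4. Seed roughly 20,000 cells per 40 µL dome of more than 75% Matrigel. Allow two to three weeks between splits of 1:2 to 1:3.
5. Confirm the choice by seeding equal numbers of tumour and adjacent kidney cells separately into rich medium and into versions missing one factor each. At two weeks, divide each count by the same sample's rich-medium count. An omission is selective when the tumour value stays close to one and the normal value drops. Look at shape too, since tumours can turn hollow without SB202190.
6. Carry the combined omissions through several passages, because factors can cover for one another. Repeat step 1, then screen and rank drugs only in lines that match their tumours.

**Limits.** How strongly this medium restrains normal cells in a mixture is not established, so recheck identity at the screening passage. Occasional tumours grow without EGF, and rarer subtypes need their own testing.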